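When something irrelevant feeds a score, whatever has most of it stands out. Ask listeners whether a tone rises or falls, and they answer partly by how high it sounds. A steep fall that begins very high gets called rising. Count the "rising" answers, and you have partly measured height.

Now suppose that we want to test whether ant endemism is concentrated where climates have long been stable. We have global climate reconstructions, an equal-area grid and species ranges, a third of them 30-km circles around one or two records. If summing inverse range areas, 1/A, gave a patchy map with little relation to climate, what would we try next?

Our score, too, responds to something we never meant to measure, and will favor the places richest in it. For "rising", read "rare", and for high pitch, read "seldom recorded". One record usually understates a range, piling enormous weight wherever a collector stopped. Those false hotspots could bury a real relationship with climate.

With tones, we can match the pitch ranges. We cannot equalize past collecting, so we damp the weights, on a scale far beyond the circles. Try 1/(A + 60,000 km²). That constant, roughly twenty circles' worth, is only an empirical starting point. Compare widely spaced values from zero to 120,000, and before looking at climate again, choose the smallest that largely clears the isolated specks while sparing small, well-documented centers.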